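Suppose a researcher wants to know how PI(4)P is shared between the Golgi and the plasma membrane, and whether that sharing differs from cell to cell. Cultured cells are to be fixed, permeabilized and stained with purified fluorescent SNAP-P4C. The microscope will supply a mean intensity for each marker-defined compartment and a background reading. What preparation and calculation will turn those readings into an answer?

The decisive detail is that the stain is a recombinant binding domain. To see why, approximate a compartment's background-subtracted signal as S = e × L, where L is its unoccupied PI(4)P density and e is a detection efficiency that depends on both preparation and reagent.

For antibodies, Golgi efficiency is poor after saponin, and surface efficiency is poor after digitonin. Two preparations are therefore unavoidable. But changing the reagent changes e. For reasons still unknown, P4C gives usable signal at both sites, and on endosomes, with saponin alone.

It follows that one specimen suffices. Fix it in warm 4% paraformaldehyde and 0.2% glutaraldehyde, quench, and incubate on ice with 500 nM probe, 5% BSA and 0.5% saponin for 45–60 minutes. Wash cold and post-fix. Each cell then yields:

S(Golgi)/S(surface) = [e(Golgi)/e(surface)] × [L(Golgi)/L(surface)].

Any factor scaling the whole cell's brightness cancels, which cannot happen when numerator and denominator come from different coverslips. The efficiency ratio remains unmeasured, so the result is only relative. Test it by confirming that PI4KIIIβ inhibition lowers it.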